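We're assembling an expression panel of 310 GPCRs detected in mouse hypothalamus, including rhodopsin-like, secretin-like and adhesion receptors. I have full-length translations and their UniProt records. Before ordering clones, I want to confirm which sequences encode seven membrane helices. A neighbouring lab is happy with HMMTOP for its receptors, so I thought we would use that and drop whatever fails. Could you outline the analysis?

Related receptors share sequence features, so they also share prediction errors. Neither benchmark scores, profiles nor the fold's familiarity tell you how a tool will handle your panel. Even your neighbours' experience may not transfer: results are mixed, and HMMTOP can beat TMHMM or trail it badly, for unexplained reasons.

Take your expected counts from curated UniProt records. Remove targeting peptides, and set the N-terminus to non-cytosolic after signal peptide cleavage. Then, most importantly, check several different predictors against well-characterized receptors from each of your three classes.

Base the order on a consensus. Give each tool its per-protein accuracy (0 to 1) as a weight. Give about 20 to experimental topology from homologs exceeding 40% identity and 80% of query length, with all helices aligned. Each label's fraction of the total weight at a residue then constrains a topology hidden Markov model.

Flag mean best-path posteriors below about 0.85, tuning that value on known receptors. Inspect those, along with split votes and unexpected counts, before dropping any clone.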